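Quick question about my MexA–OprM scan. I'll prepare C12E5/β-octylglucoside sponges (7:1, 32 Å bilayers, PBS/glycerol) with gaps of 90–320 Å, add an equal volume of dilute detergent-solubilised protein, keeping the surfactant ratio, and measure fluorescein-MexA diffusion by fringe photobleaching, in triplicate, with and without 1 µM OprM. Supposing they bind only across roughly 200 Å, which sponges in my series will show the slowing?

Let's put two things on the board: the sponge whose gap we quote, and the sample we actually bleach. Between them we add an equal volume of mostly water. Keeping the surfactant ratio preserves the bilayer composition and its 32 Å thickness, but the spacing depends on how much membrane there is per unit volume.

If we take the repeat distance as gap plus thickness, it scales inversely with membrane fraction. Halving that fraction doubles the repeat, so the new gap is roughly twice the old gap plus 32 Å. Our 90 Å sponge becomes about 210 Å, a 200 Å sponge becomes about 430 Å, and 320 Å becomes about 670 Å, if it remains a single sponge phase. Could the detergent arriving with the protein compensate? The starting sponges are roughly 9–26% membrane, so a percent or so of added surfactant only trims those values. The OprM-free control is diluted equally, which keeps the diffusion comparison fair but leaves both samples with the wrong spacing label.

We might also worry that the proteins themselves reshape the phase. At 1 µM, OprM is roughly 0.15 mg/mL against tens to over a hundred mg/mL of surfactant, with trimers separated by hundreds of nanometres along the membrane. A bridge could pinch a gap locally, but so few are unlikely to change the bulk spacing, certainly by anything approaching twofold.

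So we should expect slowing only at the tightest end, in the sponge prepared at about 90 Å and perhaps its nearest neighbour if the binding window is broad. The nominal 200 Å sponge should show none, and the scan will look like the edge of a peak. To bracket the optimum, we should formulate for the final volume, including the protein solution. With equal-volume addition, a final 200 Å needs a starting gap near 84 Å, so we need more concentrated stocks or a smaller addition, ideally checking final spacings by small-angle X-ray scattering.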